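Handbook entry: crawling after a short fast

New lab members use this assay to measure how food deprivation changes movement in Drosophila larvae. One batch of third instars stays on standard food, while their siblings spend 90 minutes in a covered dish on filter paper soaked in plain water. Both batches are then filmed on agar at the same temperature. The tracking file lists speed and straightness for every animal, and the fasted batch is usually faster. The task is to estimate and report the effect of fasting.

The natural first move is to compare the batches and attribute the difference to lack of food, and here that is correct.

1. Confirm what the larvae sat on. Concentrated sugar, such as 20% sucrose, draws water from them, so faster crawling after that treatment can reflect thirst and calls for a 15-minute recovery test on water. These larvae had plain water throughout. Thirst does not explain their speed, and no rehydration group is needed.

2. Rinse and transfer both batches identically, and alternate their recordings, so that handling and time of day do not favor either.

3. Average speed and straightness within each dish, then compare treatments across independent dishes, because larvae housed together share conditions. Give each difference with its confidence interval.

4. Report faster, straighter crawling as a response to food deprivation. Use that general term, since the fast removes every nutrient together.

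5. Keep fasted larvae away from food until they have been filmed, because about 15 minutes of refeeding returns their movement to normal.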